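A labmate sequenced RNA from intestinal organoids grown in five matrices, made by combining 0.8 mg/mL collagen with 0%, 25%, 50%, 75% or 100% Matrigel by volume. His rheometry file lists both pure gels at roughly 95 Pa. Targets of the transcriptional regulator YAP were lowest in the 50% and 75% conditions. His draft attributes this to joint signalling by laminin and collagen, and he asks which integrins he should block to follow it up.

Choosing antibodies is premature, because YAP responds to stiffness and those two matrices are the likeliest to be soft. They contain just 0.4 and 0.2 mg/mL collagen in diluted Matrigel. Modulus falls more steeply than concentration, and fibril connectivity suffers. With equally stiff stocks, G′ can be expected to survive about 25% Matrigel but sink under both pure values at 50% to 75%. That alone could explain his expression profile.

This expectation rests on little evidence, so he should remake all five matrices in triplicate with his original lot. After gelling each on the rheometer for 30 minutes at 37 °C, he should compare G′ at 1 Hz and 1% strain. Confocal reflection images, set beside collagen equally diluted in buffer, will show what happened to fibril length and branching.

If softening is confirmed, the draft must say that ligands, stiffness and connectivity changed together. He should then rebuild the series at fixed final collagen from a stronger stock and measure it afresh. Integrin blocking becomes worthwhile if the YAP difference persists between gels of matching stiffness.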